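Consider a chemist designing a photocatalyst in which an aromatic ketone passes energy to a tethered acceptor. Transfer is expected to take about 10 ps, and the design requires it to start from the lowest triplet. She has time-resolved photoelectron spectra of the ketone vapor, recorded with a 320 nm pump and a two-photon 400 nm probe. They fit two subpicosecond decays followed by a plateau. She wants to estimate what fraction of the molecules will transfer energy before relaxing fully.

An upper triplet with lifetime τ transfers a fraction kτ/(1 + kτ), where k is its transfer rate constant. If k is 0.1 per picosecond, a 0.3 ps lifetime gives about 3%, whereas 10 ps gives half. The estimate therefore depends on whether the fit contains every step.

It may not. Ionization usually removes the excited electron and leaves the hole where it was. A state with a deep hole leads to a high cation state, and if the probe cannot reach that state, even a slow intermediate can go unrecorded. Establish τ as follows.

1. Calculate the dominant configuration of every singlet and triplet. Flag triplets with no low-lying singlet counterpart, because seeing the singlets does not show that these are detectable.

2. Remove the excited electron from each configuration to identify its cation state. Estimate the electron kinetic energy as eKE ≈ E(probe) − [E(correlated cation) − E(excited state)], with both states at the excited state's geometry. This is the decisive check. Here, any gap near or above 6.2 eV is a possible blind spot.

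3. For such states, plan an extreme-ultraviolet probe and inspect high binding energies. Closer delays cannot help.

4. Record broadband transient absorption in an alkane, also pumping at 320 nm. Use magic-angle polarization, subtract the solvent response and correct the chirp. Cover the few-picosecond range well in both experiments.

5. Fit separate spectral regions to sequential kinetics convolved with the instrument response. Look for matching decays and rises, and compare product bands with calculated excited-state absorptions.

6. Compare the techniques. An intermediate that accumulates cannot be too brief to see. Vibrational cooling can imitate it, so try another solvent and seek gas-phase corroboration.

Calculate the fraction with τ measured in the catalyst's working solvent, since gas and solution lifetimes can differ greatly. Blaming a deep hole for any discrepancy remains an inference until ionization calculations or a higher-energy probe confirm it.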